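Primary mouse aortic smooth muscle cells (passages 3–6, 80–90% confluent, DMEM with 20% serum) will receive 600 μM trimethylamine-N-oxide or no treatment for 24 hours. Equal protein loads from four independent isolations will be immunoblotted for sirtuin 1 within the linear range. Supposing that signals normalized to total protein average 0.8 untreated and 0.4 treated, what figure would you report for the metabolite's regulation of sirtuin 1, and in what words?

Within the linear range, a band normalized to total protein tracks that protein's relative abundance, so the two signals can be divided directly: 0.4/0.8 is 0.5. Could the drop simply reflect dying cells? That would require substantial injury, but trimethylamine-N-oxide is a compatible osmolyte that cells generally tolerate at millimolar levels. At 600 μM it adds only about 0.2% to the medium's osmolarity, and appreciable killing over 24 hours in serum-rich medium is unlikely. I would report that "trimethylamine-N-oxide (600 μM, 24 hours) downregulated sirtuin 1 protein by 50% relative to untreated cells," accompanied by the four isolations' individual values and a confidence interval.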